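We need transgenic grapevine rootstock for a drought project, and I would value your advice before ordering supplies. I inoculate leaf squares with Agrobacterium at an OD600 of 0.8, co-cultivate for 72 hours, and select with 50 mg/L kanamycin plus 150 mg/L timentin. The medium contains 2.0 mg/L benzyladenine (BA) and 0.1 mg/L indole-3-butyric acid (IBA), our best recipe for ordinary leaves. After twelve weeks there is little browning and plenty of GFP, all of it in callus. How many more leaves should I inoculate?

More leaves on that recipe may only give you more callus. Keep your infection conditions, and use the next round to find hormones that suit infected tissue under selection.

1. Introduce indole-3-acetic acid (IAA) as an alternative auxin, since increasing IBA may leave you with nothing. Ideally, test both at every 0.1 mg/L from 0.1 to 0.5, with BA at 1.5, 2.0, 2.5 and 3.0 mg/L.
2. If leaves are scarce, favor 2.5 mg/L BA with 0.4 mg/L IAA, plus a small control on your current recipe. Include 0.3 and 0.5 mg/L IAA, because that optimum is tentative and comes from just one cultivar.
3. Inoculate about 150 squares per medium, across batches and at least four plates. That gives a 95% chance of catching a 2% response.
4. Maintain each combination from preculture until shoots appear, renewing it fortnightly. Try two dark weeks followed by four in light.
5. Choose the medium with the most independent fluorescent shoots per inoculated square.

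Expect confirmed plants from about 2% of explants at best.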